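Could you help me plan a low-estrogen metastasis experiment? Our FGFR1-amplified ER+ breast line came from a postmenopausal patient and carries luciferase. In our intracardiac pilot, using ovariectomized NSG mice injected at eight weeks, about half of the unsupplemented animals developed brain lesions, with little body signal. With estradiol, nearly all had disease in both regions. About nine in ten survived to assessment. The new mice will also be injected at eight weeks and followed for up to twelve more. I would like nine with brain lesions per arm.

Use your pilot rates and run the usual two-arm comparison. Such rates become misleading when they are carried over to mice older than a year, which can support metastases throughout the body without estradiol, even after ovariectomy. Your animals match the pilot in age and will finish at about five months old, so that concern does not apply.

1. Calculate group sizes with N = k/(s × p), where k is the number of affected survivors wanted, s is survival and p is incidence among survivors. Without estradiol, 9/(0.9 × 0.5) gives 20 mice. With estradiol, taking incidence as 0.95, the result rounds up to 11. These numbers meet your target on average, so add a binomial margin if nine is a firm minimum.

2. Ovariectomize all animals, allow the same recovery period as before, and randomize them to estradiol or placebo. Keep the cell dose and injection technique unchanged so that your estimates remain useful.

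3. Image weekly, measuring head and body separately. Count a region as positive when its signal climbs over time and exceeds the background of a tumor-free mouse.

4. Apply your established humane endpoints. Expect the earliest and heaviest burden in the supplemented arm, and watch that arm for urinary complications of estradiol. The placebo arm should have little extracranial disease, but still needs routine checks, including for neurological signs.

5. Choose a common assessment day that the supplemented mice can reach, using the pilot's timing. This keeps differences in growth time out of the burden comparison.

6. Confirm head signal with blinded counts of parenchymal lesions in spaced brain sections. Image excised organs to identify any other sites.

7. Report incidence, burden and losses for each arm, along with host age. Reduced growth on placebo can be read in the ordinary way, as estrogen dependence in these young hosts.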